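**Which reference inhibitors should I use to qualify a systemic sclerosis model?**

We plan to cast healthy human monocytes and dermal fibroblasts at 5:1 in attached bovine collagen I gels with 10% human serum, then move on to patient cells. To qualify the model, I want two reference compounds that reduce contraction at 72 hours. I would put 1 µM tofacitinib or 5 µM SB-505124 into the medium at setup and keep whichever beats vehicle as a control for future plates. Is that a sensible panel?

**Best answer**

That run would probably lead you to discard tofacitinib and describe your model as JAK-independent, and both would be mistakes. In gels like yours, contraction stays strong when 1 µM tofacitinib goes in at setup, yet the same concentration given at 24 hours strongly inhibits it. SB-505124, which blocks the TGF-β receptor, behaves the other way round. It reduces contraction when given immediately and fails when given a day later. Nobody has pinned down why, but it means that each reference compound needs its own addition time.

Qualify the panel this way:

1. Cast all the gels from the same cell preparations.
2. Give 1 µM tofacitinib to one set at setup and to another at 24 hours.
3. Do the same with 5 µM SB-505124.
4. Pair each schedule with vehicle, handled identically.
5. If you would like to dose on both days for convenience, test that separately, alongside a single dose equal to the combined amount. It may or may not match waiting.
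6. Measure contraction and viability at 72 hours, since dying cells also stop pulling.
7. Before accepting a negative tofacitinib result, confirm that phospho-STAT3 was suppressed.

Is the delayed dose sure to work in your finished model? No. It works in the healthy-cell system you describe, but whether it holds across fibroblast donors or in systemic sclerosis cells is unknown. Repeat the timing comparison when you change cells. If the setup dose works with those cells, you need no delay. If it fails while delayed and repeated dosing both work, suspect fading drug activity and either delay or replenish. If only the delayed dose works, leave the first day free of drug.

For now, keep both compounds, and write them into the panel as SB-505124 at setup and tofacitinib at 24 hours.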